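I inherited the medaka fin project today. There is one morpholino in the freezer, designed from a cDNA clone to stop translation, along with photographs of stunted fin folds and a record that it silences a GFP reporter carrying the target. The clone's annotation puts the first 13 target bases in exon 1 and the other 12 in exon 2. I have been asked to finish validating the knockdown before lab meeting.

That split bothers me. I could assume neither half binds the pre-mRNA, but about 12 consecutive bases beside a splice site may be enough to cause intron retention. The evidence is slim and sets no minimum length, so I need to look in our fish. The reporter has no intron and cannot tell me.

I'll confirm the boundary in genomic DNA, inject at the dose that stunted the fins, and run RT-PCR from exon 1 to exon 2. A retained product would be the normal length plus intron 1. If that intron is long, I'll add a primer inside it. Had the target been within an internal exon, I would also be looking for skipping.

I'll believe an upper band only if it survives DNase, requires reverse transcriptase and is stronger than in control-injected siblings. Then I'll sequence it for premature stops. Nonsense-mediated decay could keep it faint, so my knockdown estimate will come from correctly spliced RNA relative to a reference transcript. We also need a non-overlapping morpholino and a look at paralogue splicing.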